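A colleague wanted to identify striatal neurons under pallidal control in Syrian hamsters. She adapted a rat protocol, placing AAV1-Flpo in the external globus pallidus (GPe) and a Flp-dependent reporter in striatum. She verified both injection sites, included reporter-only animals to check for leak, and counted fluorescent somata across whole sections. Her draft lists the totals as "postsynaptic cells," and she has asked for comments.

Her controls address placement and Flp dependence, but leave direction open. AAV1 can also reach striatal somata backward along their axons, and whole-section totals hide the spatial evidence that separates the routes.

The design is worth keeping. In rats, pallidal AAV1-Flpo at 7 × 10^12 vg/mL seems to mark chiefly recipient neurons despite much heavier wiring in the opposite direction. Not every lab finds this, and she must check it in hamsters.

She should first label GPe terminals anterogradely, confirm that they contain VGAT, and inject FluoroGold into GPe in other animals. Rat terminals concentrate in matrix, while retrogradely labeled cells are equally dense in matrix and striosomes. If hamsters show no difference between the two patterns, this comparison cannot decide the matter.

If they differ, she should stain for mu-opioid receptor, sample equal neighboring areas of each compartment within the reporter's reach, and calculate matrix/(matrix + striosome) for each animal. Resemblance to FluoroGold suggests backward transport. Resemblance to the terminals supports "putative recipients," provided a constitutive reporter with the same capsid can label striosomes.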